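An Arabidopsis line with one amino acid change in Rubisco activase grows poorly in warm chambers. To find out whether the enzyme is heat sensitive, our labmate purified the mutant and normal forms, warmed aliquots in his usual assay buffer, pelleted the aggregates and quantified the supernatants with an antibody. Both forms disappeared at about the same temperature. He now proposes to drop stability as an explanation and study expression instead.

Curves like these arise when heat loosens a protein and the loosened molecules stick together. Both steps depend on the surroundings. The chloroplast stroma is packed with macromolecules that encourage association, whereas his buffer has almost none. A weakness that appears only under crowding would have escaped him.

Before changing direction, he needs four series heated side by side: each form in buffer, and each in buffer containing 30% (w/v) Ficoll 70. Use 250 μg/ml protein, three replicates and two hours of heating. Locate the transitions afresh, since Ficoll may move them. Cool the tubes and bring them to the same low Ficoll concentration, because viscous samples pellet slowly. Then centrifuge for 20 minutes at 10,000 × g.

Using matched 4°C samples as 100%, find the temperature at which half the signal remains. The question is whether the mutant falls further below normal in Ficoll than in buffer, beyond experimental uncertainty. Too little is known to predict a shift for this enzyme. If one appears, he should titrate Ficoll and compare dextran and sucrose before blaming crowding itself.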